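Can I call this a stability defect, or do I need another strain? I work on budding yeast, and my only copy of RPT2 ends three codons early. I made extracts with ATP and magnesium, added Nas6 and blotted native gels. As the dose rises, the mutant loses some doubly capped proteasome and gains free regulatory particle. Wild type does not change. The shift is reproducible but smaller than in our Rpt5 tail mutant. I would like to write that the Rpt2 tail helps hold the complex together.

This pattern arises when the interface between the regulatory and core particles is strong enough to survive in an extract but too weak to withstand Nas6. Doubly capped particles are lost and free regulatory particle accumulates, while wild type stays intact.

You would need another strain if you had removed only the final residue of Rpt2 and seen nothing. That allele resists Nas6 even though the tail matters. Yours ends three codons early, so the whole HbYX motif is already gone. Your reading is right, and a smaller response than with Rpt5 is expected. Keep the strain and finish the figure in the ordinary way.

1. Prepare wild-type, Rpt2 and Rpt5 extracts side by side with 1 mM ATP and 5 mM magnesium chloride. The Rpt5 mutant is your positive control.
2. Divide each extract into equal portions and add 0, 0.1 or 1 µM Nas6. Include a higher dose if the shift is hard to see, since wild type withstands 10 µM.
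3. Run native gels and immunoblot for both particles. An activity overlay alone could confuse poor gate opening with disassembly.
4. Compare every treated lane with that strain's untreated lane, requiring both less doubly capped proteasome and more free regulatory particle.
5. Preincubate a separate portion with ATPγS, which should block the shift. Use Rpn14 as a negative control protein, and avoid Hsm3 because it dissociates wild type too.
6. For support in cells, overexpress Nas6 and score growth at high temperature.

You can then write that the Rpt2 tail contributes to the stability of the interface. Keep the claim qualitative, because these blots do not measure affinity. They also cannot tell you whether Nas6 actively separates the particles or captures regulatory particles that have already let go.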